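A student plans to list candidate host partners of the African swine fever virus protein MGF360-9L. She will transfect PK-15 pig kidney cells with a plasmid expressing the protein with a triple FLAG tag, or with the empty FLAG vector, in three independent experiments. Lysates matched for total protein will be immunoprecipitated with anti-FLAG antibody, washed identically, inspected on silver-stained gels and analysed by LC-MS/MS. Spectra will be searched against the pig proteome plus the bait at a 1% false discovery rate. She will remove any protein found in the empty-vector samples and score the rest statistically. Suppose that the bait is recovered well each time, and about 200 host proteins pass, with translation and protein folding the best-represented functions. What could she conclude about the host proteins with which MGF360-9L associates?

She could conclude that about 200 host proteins reproducibly co-purify with tagged MGF360-9L from PK-15 cells, and that many work in translation and protein folding. This is the candidate list she set out to obtain, although it does not show which proteins bind directly or matter during infection.

The design supports that conclusion. Good bait recovery in three independent experiments shows that the purification worked consistently. Matched lysates and identical washes make the control comparable, and removing proteins found with the empty vector eliminates most of those that stick to the beads or antibody. The 1% false discovery rate limits mistaken identifications, while the statistical scoring helps to rank the remaining proteins.

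The prominence of translation and folding deserves some thought, because ribosomal proteins and chaperones are abundant and often accompany overexpressed proteins. The empty vector makes no comparable protein, so it cannot exclude associations that arise while the bait is being made and folded. That would matter if she claimed that the virus targets these processes, but it does not prevent her from listing the proteins as candidates. Some will also be indirect partners, recovered as members of a complex or through RNA.

She should therefore report the ranked list and describe its functional makeup. The strongest candidates can then be tested by reciprocal immunoprecipitation, with an unrelated FLAG-tagged protein for comparison, and examined in infected cells.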